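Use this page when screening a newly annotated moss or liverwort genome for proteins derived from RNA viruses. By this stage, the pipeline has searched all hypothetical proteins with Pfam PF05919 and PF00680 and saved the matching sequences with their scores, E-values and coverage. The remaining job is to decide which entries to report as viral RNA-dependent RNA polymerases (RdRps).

1. Download both source alignments. They have included reverse transcriptase (RT) relatives, so even excellent scores and full coverage cannot establish viral origin.
2. Infer a tree from each, because members with established functions reveal which clades are RdRp and which are RT.
3. Wherever both occur, build one profile per group so that the two explanations can compete.
4. Rescore all entries, keeping those whose RdRp bit score exceeds their RT score. Set near ties aside as undecided.
5. Confirm retained entries by motif, structure or phylogeny, since winning this comparison only makes them candidates.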